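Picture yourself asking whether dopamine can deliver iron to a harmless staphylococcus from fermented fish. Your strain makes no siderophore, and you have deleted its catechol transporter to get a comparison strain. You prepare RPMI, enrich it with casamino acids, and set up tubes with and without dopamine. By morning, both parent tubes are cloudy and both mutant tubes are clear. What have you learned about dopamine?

A bottle of casamino acids can contain catechol-like molecules that ferry iron into bacteria. So you have learned very little, because omitting dopamine may have left a carrier in the tube. Your parent can collect it, and your mutant cannot.

How would you find out? Set dopamine aside, wash the cells, and vary two things independently: the supplement, and about 20 micromolar ferric chloride. Look for a supplement-dependent parent advantage that iron abolishes, then confirm by restoring the transporter gene. Return to dopamine in a defined medium where the parent actually needs help.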